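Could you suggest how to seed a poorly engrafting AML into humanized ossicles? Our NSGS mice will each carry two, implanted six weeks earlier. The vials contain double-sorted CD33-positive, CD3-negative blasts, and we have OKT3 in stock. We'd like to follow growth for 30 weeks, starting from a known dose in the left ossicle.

A known starting site means local delivery, which can shelter stowaway cells from clearance. That is probably why T cells in unsorted, weak AML can survive OKT3 and cause graft-versus-host disease before leukemia establishes. Labs disagree about this, so people relying on OKT3 alone should monitor CD3 and use the intravenous route, which seeds ossicles about as well.

However, that failure requires T cells in the syringe, and your sort has already removed them. You don't depend on the mouse clearing anything, so leave the OKT3 in the fridge. Count viable blasts, inject them directly into the left ossicle, and follow your ordinary monitoring schedule. At harvest, analyze each ossicle separately from mouse marrow.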